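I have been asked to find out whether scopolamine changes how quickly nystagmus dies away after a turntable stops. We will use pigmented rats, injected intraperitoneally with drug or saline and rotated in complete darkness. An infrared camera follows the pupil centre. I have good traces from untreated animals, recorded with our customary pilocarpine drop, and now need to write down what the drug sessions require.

Ordinarily I would rely on pilocarpine to keep the pupil small, but it stimulates the very muscarinic receptors that scopolamine blocks. I could lose tracking in just the treated rats. Extra pilocarpine or carbachol would meet the same blockade and risk more systemic effects.

I need to weaken the adrenergic dilator too. I will add brimonidine 0.2%/timolol 0.5%, since brimonidine reduces noradrenaline release. Every rat gets this plus pilocarpine at every session, including saline and baseline runs, or I could not separate the drops' effects from scopolamine's.

Support comes only from practical experience in mice, so I must pilot it in scopolamine-treated rats in darkness. My first guess is 1–2 μL at injection, followed five minutes later by as much 1–2% pilocarpine, wicking after each and recording 15 minutes afterwards. I will keep the lowest dose that holds tracking and correct calibration for pupil diameter.

Brimonidine can sedate and timolol can slow the heart, so I will also compare alertness, temperature and eye responses in saline rats given the combination or pilocarpine alone.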